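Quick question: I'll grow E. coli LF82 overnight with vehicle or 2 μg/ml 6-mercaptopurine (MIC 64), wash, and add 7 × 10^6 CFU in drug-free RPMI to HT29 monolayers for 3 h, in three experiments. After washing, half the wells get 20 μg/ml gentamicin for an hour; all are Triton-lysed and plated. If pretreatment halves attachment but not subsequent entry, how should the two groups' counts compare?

The gentamicin catches my eye, since 20 μg/ml is lower than the 100 often used for the killing step, and any surviving surface bacteria would be counted as internalized. Still, that's roughly ten or more times the MIC for susceptible E. coli, applied for an hour after most of the inoculum has been washed off, so it should do the job. Both groups get the same treatment, too, and any small surviving fraction would scale with the number attached, leaving the ratio between groups about the same.

So, the wells without gentamicin give you attached plus internalized bacteria, and the pretreated count should be about half the vehicle count. The gentamicin wells give you internalized bacteria only, so those counts will be much lower in both groups, but pretreated should again be about half of vehicle, because half as many attached and each had the same chance of entering. Divide the protected count by the total cell-associated count for each group, and the two fractions should match. Both counts halve, while entry per attached bacterium stays unchanged.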